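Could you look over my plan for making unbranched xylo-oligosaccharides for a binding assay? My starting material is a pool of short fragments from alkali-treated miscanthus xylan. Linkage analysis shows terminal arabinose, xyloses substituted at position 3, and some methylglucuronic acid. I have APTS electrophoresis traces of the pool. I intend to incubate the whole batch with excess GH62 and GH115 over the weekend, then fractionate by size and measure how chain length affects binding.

Compare GH62 with GH51 on separate small aliquots before committing the batch. Your linkage data do not reveal which side chains are neighbours. Arabinose can survive prolonged GH62 treatment if an adjacent xylose holds arabinose or methylglucuronic acid, and that acid can resist GH115 too. Your supposedly linear ligands could retain branches, confounding the effect of length.

Run an untreated aliquot alongside, plus an isolated-arabinose substrate to prove activity. Any peak that only GH51 moves probably carries crowded arabinose. If you see such peaks, use GH51 for the preparation, follow with GH115, and verify that the acid actually comes off.

Peaks that neither arabinofuranosidase moves may lack arabinose or have it capped. Try a GH3 known to remove xylose caps on a test portion, although crowding may hinder it as well.

Accept fractions only when they comigrate with the expected linear standards and NMR supports the absence of branches. Experience with crowding varies between laboratories and rests on few enzymes, so include known adjacent and isolated substitutions in your pilot.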